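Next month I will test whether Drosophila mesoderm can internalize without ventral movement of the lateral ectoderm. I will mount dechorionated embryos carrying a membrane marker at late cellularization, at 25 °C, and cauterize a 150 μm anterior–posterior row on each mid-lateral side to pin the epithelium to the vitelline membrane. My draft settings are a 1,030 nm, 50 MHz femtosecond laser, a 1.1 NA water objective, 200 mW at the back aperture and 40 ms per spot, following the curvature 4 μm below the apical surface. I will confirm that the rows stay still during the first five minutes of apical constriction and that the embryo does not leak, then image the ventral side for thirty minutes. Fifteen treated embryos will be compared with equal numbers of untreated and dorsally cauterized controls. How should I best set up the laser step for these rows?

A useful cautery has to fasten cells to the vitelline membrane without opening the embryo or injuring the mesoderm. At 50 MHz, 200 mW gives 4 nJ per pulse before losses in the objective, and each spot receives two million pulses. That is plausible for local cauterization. The position of that dose is harder to justify. Nonlinear absorption concentrates damage near the focus, and my draft puts the focus 4 μm inside the cells, away from the surface where they meet the membrane. I could make a convincing scar in the cytoplasm with very little holding it to anything stationary. Aiming at the contact itself should give a better bond.

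Geometry cannot tell me how long either bond survives. The limited experimental evidence suggests that a focus 2–5 μm deep gives temporary restraint followed by release, at no dependable time, while an interface focus usually holds throughout invagination. Most lateral movement comes after my five-minute check, so I could miss the release and mistake the ensuing internalization for independence from the ectoderm.

I will therefore place every spot on the apical surface, as close to the vitelline membrane as possible, following the curvature at 200 mW and 40 ms in both lateral and dorsal rows. The leak check stays, and kymographs across each row throughout invagination will reveal any resumed ventral movement. If rows slip, I will correct the focal depth before touching the power.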